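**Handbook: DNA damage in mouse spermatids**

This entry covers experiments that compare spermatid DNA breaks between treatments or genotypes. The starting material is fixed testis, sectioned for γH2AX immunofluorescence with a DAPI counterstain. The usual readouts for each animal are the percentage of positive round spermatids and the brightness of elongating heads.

1. **Include peanut agglutinin at about 5 µg/mL.** It marks acrosomes, which anti-γH2AX might bind, inflating nuclear scores. Neither no-primary slides nor bright sex bodies test for this.
2. **Image sequentially at about 0.3 µm spacing, with single-stain controls.** Inspect individual confocal planes, because projections and bleed-through create false overlap.
3. **Look for acrosome-shaped γH2AX at each stage in normal testis.** Cross-reactivity is unproven and laboratories' round-spermatid findings conflict, so your sections must decide.
4. **Mask only stages showing overlap.** Subtract the acrosome, dilated by measured blur, from the DAPI region. Masking elsewhere needlessly discards chromatin.
5. **Score foci in round cells and background-subtracted mean intensity in elongating cells.** Calibrate thresholds on untreated and irradiated tissue. Match steps, because remodeling generates authentic γH2AX around steps 9–12.
6. **Repeat masked analyses with no mask and a wider one.** Vanishing differences may be acrosomal. Report excluded volume and unscorable cells.
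7. **Confirm differences with another γH2AX antibody and TUNEL or comet.** One stain cannot establish breakage.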